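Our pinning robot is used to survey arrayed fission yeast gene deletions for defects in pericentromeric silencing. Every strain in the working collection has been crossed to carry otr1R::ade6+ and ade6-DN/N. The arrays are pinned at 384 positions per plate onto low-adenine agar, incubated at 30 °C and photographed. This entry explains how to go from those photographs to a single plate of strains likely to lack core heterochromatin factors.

1. Pin the parent and clr4∆, both carrying ade6-DN/N, on every plate. The allele matters because complete heterochromatin loss looks distinctly pink in this background. An ade6-m210 control would be almost white and would set the wrong target.
2. Inspect those controls before scoring. Experience elsewhere is mixed, and pinned patches may color differently from single colonies.
3. Rearray the positions whose shade resembles clr4∆. Working down from the palest position could fill the plate before you reach the strains you want.
4. Store near-whites separately if unusual regulators interest you. Chaperone defects, altered transcription or a silenced pigment gene can all whiten a patch. Reporter RT-qPCR tells you whether silencing was lost at all.
5. Restreak the chosen strains with controls, and test them on rich medium. Marked slowness or temperature sensitivity lowers their priority because it is typical of chaperone mutants.
6. Assay tlh RNA and H3K9me2 at dg and tlh, because RNAi mutants are also pink. General heterochromatin mutants strongly express tlh and lose the mark at both sites.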